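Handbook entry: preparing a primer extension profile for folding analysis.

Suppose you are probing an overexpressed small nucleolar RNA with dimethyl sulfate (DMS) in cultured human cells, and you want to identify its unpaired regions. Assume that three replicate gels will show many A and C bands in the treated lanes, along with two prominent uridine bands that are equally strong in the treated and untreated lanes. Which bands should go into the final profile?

Uridine bands deserve special handling when they reproducibly exceed the untreated control. Such bands often coincide with pseudouridines in telomerase RNA overexpressed in HEK293 cells. Because results differ between labs, you would keep them as candidates and check your own RNA by mapping with the carbodiimide CMCT. The two bands here are just as strong without DMS, so they are natural reverse transcription stops, and the standard procedure applies.

1. **Assign the bands against a sequencing ladder.** Allow for the enzyme stopping one nucleotide before a methylated base, because an error of one position changes which base you score.

2. **Measure treated and untreated lanes from the same gel.** Use an exposure below saturation, so that intensity reflects the amount of product.

3. **Normalize each band to the total signal in its lane.** This prevents uneven loading from creating or hiding a difference.

4. **Subtract the untreated value from the treated value at each position.** Only the excess can be attributed to DMS. The two uridines have no excess, however dark they look.

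5. **Exclude those two positions and record them as background stops.** Enter them as missing data, since a strong natural stop makes reactivity at that position hard to measure. Treat any A or C obscured in this way likewise.

6. **Compare the remaining signals across the three replicates.** Keep those that recur, because a band on one gel may come from degradation or handling.

7. **Derive folding restraints from the corrected A and C values.** DMS methylates the pairing faces of these bases, so strong reactivity supports an unpaired state. Weak reactivity can reflect either pairing or bound protein.

Archive the untreated lanes with the analysis so that others can see the reason for the exclusions. Submit the A and C profile without the two uridines, which call for no modification mapping.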